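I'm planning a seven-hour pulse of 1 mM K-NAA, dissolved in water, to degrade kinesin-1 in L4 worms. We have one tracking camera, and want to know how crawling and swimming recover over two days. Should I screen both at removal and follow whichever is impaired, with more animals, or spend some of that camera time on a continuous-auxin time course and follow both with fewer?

Solvent effects on movement are the usual concern, but your stock is in water. I'm more concerned about choosing what to follow from a single early look. A function remote from a protein can keep going for hours without it, perhaps on supplies laid down earlier, and then give way because the protein hasn't yet returned.

In L4 larvae, swimming suffers at about six hours and crawling at about ten, the reverse of the adult order. Your screen would therefore probably keep swimming and discard crawling, with the motor still depleted as crawling's delay runs out. You could miss a defect altogether. Whether one appears needs measuring, especially as these larvae will become adults during washout.

Take the second route. Delays are specific to behaviour and stage, and removing auxin doesn't end depletion, so an intact behaviour can decline while another improves. Sample both from 1 to 24 hours of continuous exposure, staggering starts to match ages at testing and recording the stage. Compare each onset with your seven hours plus the time that protein stays low. Then score both behaviours and protein at 0, 24 and 48 hours after removal, with age-matched controls.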